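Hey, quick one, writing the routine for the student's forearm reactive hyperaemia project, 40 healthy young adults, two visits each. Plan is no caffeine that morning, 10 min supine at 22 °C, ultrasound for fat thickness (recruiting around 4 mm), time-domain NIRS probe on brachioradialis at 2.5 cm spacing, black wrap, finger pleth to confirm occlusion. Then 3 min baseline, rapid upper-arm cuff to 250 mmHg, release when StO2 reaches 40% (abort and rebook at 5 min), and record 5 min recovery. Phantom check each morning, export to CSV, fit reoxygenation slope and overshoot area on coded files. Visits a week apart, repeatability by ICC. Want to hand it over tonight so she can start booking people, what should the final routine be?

Before she books anyone, we should check that people can reach the release target in the time allowed. Releasing at a common saturation is attractive because it aims to equalise the stimulus, but 40% means different things on different instruments. Time-domain NIRS estimates absolute saturation and often shows smaller falls than some continuous-wave devices display.

As a rough estimate, we might start at 65 to 70% and fall by 4 to 7 percentage points a minute, with the decline flattening late on. That puts us somewhere around 30 to 50% at five minutes, so the target sits inside the range of likely minimum values. A fat layer of 4 mm is workable at 2.5 cm spacing, but it still contributes signal from tissue that desaturates slowly. A sizeable share of properly occluded arms could therefore miss the target. Rebooking would not fix this, because the same person returns with the same fat layer and resting metabolism. We would lose participants and calculate the ICC mainly on fast desaturators.

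The other worries are smaller. Rapid inflation to 250 mmHg should stop arterial inflow in healthy young adults, and the finger pleth confirms it. The black wrap handles stray light, the phantom tracks instrument drift, and supine rest plus baseline gives reasonable settling time. A week is ample for recovery. A fixed occlusion would let the depth of desaturation vary between people, but the traces already record that, and it is acceptable when our question is repeatability.

We should hand over the routine with one change: occlude everyone for a fixed five minutes, replacing the 40% trigger and its abort-and-rebook rule. Everything else stays, including the five-minute recovery and planned analysis. We cannot say exactly how many people would have missed the target, but we can be fairly confident that the risk of wasted visits and a biased sample outweighs the benefit of matching saturation at release.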